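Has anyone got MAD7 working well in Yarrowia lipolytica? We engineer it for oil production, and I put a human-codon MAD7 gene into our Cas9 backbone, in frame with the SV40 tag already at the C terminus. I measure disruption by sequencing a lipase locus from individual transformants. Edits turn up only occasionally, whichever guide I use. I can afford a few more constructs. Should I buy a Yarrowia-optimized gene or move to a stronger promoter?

I would spend the money on a small grid of nuclear localization signals and coding sequences. Both of your options leave SV40 in place, and its record with Cas9 does not establish that it suits MAD7. In Komagataella phaffii, keeping it can sacrifice around nine-tenths of the editing available with that yeast's Set7 signal. Host recoding can make matters worse there, giving scarce, unedited transformants. Too much nuclear enzyme might be toxic, though that is unproven, so more expression is no sure fix.

Take your present gene and at least one differently coded version. Make each with either SV40 or a signal from a Yarrowia nuclear protein, using a single C-terminal copy. Give all four the same promoter and a guide that has already produced an edit. Transform equal amounts of DNA, count the colonies, and genotype 40–70 at random per construct. Choose the best combination, since the better signal can depend on the gene.

The Komagataella evidence is slim and cannot predict your winner. Recheck yours at other loci, and verify that intended knockouts carry frameshifts.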